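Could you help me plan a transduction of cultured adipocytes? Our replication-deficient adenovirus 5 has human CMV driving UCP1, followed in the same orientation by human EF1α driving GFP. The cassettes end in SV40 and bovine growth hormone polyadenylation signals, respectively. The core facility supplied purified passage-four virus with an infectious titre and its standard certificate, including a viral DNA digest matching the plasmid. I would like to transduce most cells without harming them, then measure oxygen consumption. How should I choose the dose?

Use the facility's titre and run an ordinary dose-ranging experiment.

With two cassettes in a row, I look at whether the promoters are related. Two human CMV copies can recombine as an adenovirus is amplified, and so can human and simian CMV, at only about 61% identity. The upstream gene can then largely disappear over about three passages while the downstream marker stays bright. Your second promoter is EF1α, which is unrelated to CMV, and the polyadenylation signals also differ, so UCP1 is not bracketed by those repeats. Every new construct deserves an identity check, and the facility's digest has provided it. Nothing here calls for redesign or a dose correction.

1. Count the cells in a representative well of differentiated adipocytes, since the seeding count may no longer apply.
2. Set up replicate wells at 0, 10, 30, 100 and 300 infectious units per cell. The volume in millilitres is the cell count multiplied by that dose, divided by infectious units per millilitre. Adipocytes can be hard to transduce, so a broad range is useful.
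3. Treat parallel wells with a GFP-only vector at matching doses, to reveal effects of transduction itself.
4. After 48 to 72 hours, record the proportion of lipid-containing cells that are green, along with viability and any detachment.
5. Blot for UCP1 to confirm that you have a useful protein level, as you would in any overexpression experiment.
6. Select the smallest dose that reaches most adipocytes and gives clear UCP1 expression without appreciable toxicity.
7. Measure oxygen consumption at that dose against the matched control, normalise to cell number and repeat with independent cultures. Include stimulated as well as basal conditions, because UCP1 activity depends on activation by fatty acids.

Store the virus in single-use aliquots so that the titre remains a fair guide across the series.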